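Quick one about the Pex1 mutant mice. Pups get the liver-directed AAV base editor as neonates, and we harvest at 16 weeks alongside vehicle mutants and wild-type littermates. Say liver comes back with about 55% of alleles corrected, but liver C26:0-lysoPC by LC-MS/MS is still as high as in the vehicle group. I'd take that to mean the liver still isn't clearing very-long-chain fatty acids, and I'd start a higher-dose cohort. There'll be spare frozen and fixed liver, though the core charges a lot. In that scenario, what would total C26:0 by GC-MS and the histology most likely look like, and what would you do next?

I first need to translate 55% of alleles into cells. Bulk liver DNA includes nonparenchymal cells that the vector edits poorly, so hepatocyte correction is probably nearer 70%. The disease is recessive and many hepatocytes are polyploid, so most should carry at least one working copy. That ought to restore much of the liver's peroxisomal oxidation. Even partial rescue should lower a faithful marker, so a completely unchanged value fits poorly with underdosing.

Is C26:0-lysoPC faithful here? It holds only a small fraction of tissue C26:0, most of which sits in sphingolipids, other phospholipids and neutral lipids. It also circulates, and the rest of this mouse remains largely mutant. Uptake from plasma, trapped blood and uncorrected liver cells could keep that small pool high while hepatocytes clear the much larger one. I can't tell which source would dominate, but none requires failed hepatocyte oxidation. Slow washout seems unlikely after sixteen weeks and so much liver growth. Bystander edits could make corrected alleles nonfunctional, but the existing sequencing reads would reveal that.

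GC-MS after hydrolysis measures the whole pool, so I'd expect total C26:0 to be well below the vehicle group and possibly near wild type. I'd also expect improved histology, with less lipid accumulation and hepatocyte injury, perhaps with scattered uncorrected patches. I'm fairly confident of the direction, and less sure that either would normalize fully.

I would hold the higher-dose cohort and pay for total C26:0 on the spare frozen liver from all three groups, which should cost far less than more vector and another four months of mice. The fixed tissue can wait. Only if total C26:0 also remained near vehicle levels would I conclude that clearance is still inadequate and revisit the dose.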